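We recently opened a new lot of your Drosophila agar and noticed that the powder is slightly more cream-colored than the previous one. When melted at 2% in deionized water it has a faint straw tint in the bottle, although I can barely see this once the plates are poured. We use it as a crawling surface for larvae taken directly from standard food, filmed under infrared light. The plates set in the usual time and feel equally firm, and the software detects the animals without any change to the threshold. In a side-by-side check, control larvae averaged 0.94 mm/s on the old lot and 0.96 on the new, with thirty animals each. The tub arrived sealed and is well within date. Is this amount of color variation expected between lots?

Yes, a shift from off-white to cream, with a faint straw tint when melted, is normal variation between lots. Agar is extracted from seaweed, and its color varies a little with the harvest and processing. The tint looks stronger in the bottle because you are looking through several centimeters of liquid, compared with a few millimeters in a plate.

Your checks cover what matters for this use. Setting time, firmness and detection are unchanged, and the 0.02 mm/s difference is only about 2%, well within ordinary variation between groups of larvae. A faint yellow tint is also of little consequence under infrared light.

You can carry on using the new lot at 2% with your existing settings, with no further testing. Just note the lot number and changeover date in your records, and keep the tub tightly closed in a dry place.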